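When is a gentle-looking treatment misleading? Yeast tolerate sorbitol alone, but with mating pheromone added, many die, for unknown reasons. Dead cells stop making reporters and can glow red, so two compatible signalling responses appear to exclude each other.

Young liver flukes resume growing after prolonged, high-dose hydroxyurea, yet dividing cells remain scarce, possibly because they have died. Genuine stem-cell genes may then be rejected for failing to rebound. In both cases, a reassuring observation conceals an injury.

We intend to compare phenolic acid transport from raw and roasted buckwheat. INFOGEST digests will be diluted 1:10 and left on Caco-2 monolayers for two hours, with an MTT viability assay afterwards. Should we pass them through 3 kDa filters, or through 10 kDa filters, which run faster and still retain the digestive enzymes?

The faster option has been judged on something other than the function we need. Whenever that happens, damage to that function can be recorded as biology.

| Part | Yeast | Flukes | Caco-2 |
|---|---|---|---|
| Reassurance | Sorbitol alone tolerated | Growth resumes | Enzymes removed, MTT normal |
| Casualty | Reporting cells | Cell division | Barrier |
| False reading | Exclusive responses | Gene unrelated | High absorption |

Only the pattern is shared. Caco-2 cells can leak while alive, so excluding dead cells, as in yeast, would not help.

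Choose 3 kDa. At 1:10 it generally preserves transepithelial electrical resistance (TEER), whereas 10 kDa filtrate can lower it sharply with MTT unchanged. Not every laboratory sees this, so pilot both foods and a water digest. Divide each after-to-before TEER ratio by that of medium-only wells, and require at least 80%, for viability too. Tolerance of 1:5 must be established food by food.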